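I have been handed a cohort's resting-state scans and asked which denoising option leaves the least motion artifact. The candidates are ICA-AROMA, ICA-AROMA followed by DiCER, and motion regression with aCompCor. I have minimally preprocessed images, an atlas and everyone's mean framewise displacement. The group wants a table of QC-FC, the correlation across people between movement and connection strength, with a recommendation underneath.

My first thought is three jobs and three numbers. But would I get those numbers again tomorrow? For aCompCor I would. ICA, though, starts randomly, so AROMA discards different things each time. I can't count on the cohort to wash that out, and DiCER magnifies it by building regressors from whatever remains. Luck could decide a close contest.

I could lock the seed, but then I'd have a repeatable arbitrary answer. Bootstrapping people would only reuse the same decompositions.

So I need about ten passes with logged, distinct seeds, and I must check that the components really change. With all other settings untouched, each pass gets its own tissue regression, DiCER where applicable, filtering, connectivity and QC-FC. I mustn't pool the matrices first, since that would score a different pipeline.

My table will show the mean, minimum and maximum across passes, for both signed mean and median absolute QC-FC. If aCompCor lands within a rival's range, I'll write that their order depends on the run.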